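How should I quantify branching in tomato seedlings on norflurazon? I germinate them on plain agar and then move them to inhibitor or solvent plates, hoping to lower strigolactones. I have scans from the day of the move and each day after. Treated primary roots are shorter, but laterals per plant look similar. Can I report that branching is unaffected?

Most people use total laterals or laterals per centimetre of whole root, and both pool regions that can respond oppositely. Norflurazon inhibits phytoene desaturase, as fluridone does. In Arabidopsis, transfer to such an inhibitor increases lateral number on the existing root, apparently through a brief auxin rise, while suppressing it on subsequent growth. Your similar totals could conceal both changes. Restricting counts to new growth would also miss the increase.

Your scans can settle this. Measure each root's length on transfer day, then trace that distance from the root–shoot junction on later images to approximate the boundary. Count emerged laterals and measure length on either side, comparing each segment with the matching control segment. A higher count on the older segment cannot be blamed on a shorter root. Next time, mark the tips on the plate.

Start with days three and four, but go through the whole series. That window comes from Arabidopsis under one set of conditions, so both pattern and timing need checking in tomato. Any claim about strigolactones also needs a GR24 add-back and, ideally, inhibitor-treated mutants.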